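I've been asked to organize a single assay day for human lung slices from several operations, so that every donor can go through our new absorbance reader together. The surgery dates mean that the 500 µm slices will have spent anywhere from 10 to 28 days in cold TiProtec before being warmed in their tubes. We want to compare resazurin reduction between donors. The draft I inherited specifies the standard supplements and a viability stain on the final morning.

First I must take the iron chelators out of the recipe, for every donor so that the formulation stays constant. They would hardly alter metabolism in my ten-day samples, but could depress it about twofold in the three-week samples and fivefold in the oldest. I might easily mistake that for donor biology. Reading absorbance won't help, because the loss is in the tissue, and the stain won't warn me, because membranes can stay intact.

I also need a fresh reading for each donor on this reader. After three hours of rewarming and two hours with the dye, I'll divide the blank-corrected reduction signal by its fresh counterpart and multiply by 100.

The chelator effect is only thinly documented and its cause is unknown. I'll check it by splitting spare punches from the earliest donor between both recipes for all 28 days.

Even the better recipe will probably lose half its activity by then, so storage time still muddies the donor comparison. I'll ask for additional assay days to keep everything within two weeks.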